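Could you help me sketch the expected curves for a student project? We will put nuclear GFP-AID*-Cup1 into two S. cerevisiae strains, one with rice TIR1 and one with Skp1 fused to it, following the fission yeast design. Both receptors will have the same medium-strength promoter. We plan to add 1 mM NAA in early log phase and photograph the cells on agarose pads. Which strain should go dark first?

The natural prediction rests on an argument about how the parts fit together, backed by success in a different species. That is enough to make a design worth trying, but it cannot fix even the direction of the effect in a new host.

In your case, the argument says that a tethered receptor joins its ligase more readily. You would draw the fusion curve starting lower and dropping faster, and when the cells disagreed, your student might conclude that the strains had been swapped.

Draw it the other way round. In S. cerevisiae, plain TIR1 should start about 30% dimmer and clear the nucleus in roughly 20 minutes. The fusion should start near full brightness and take roughly two hours. This is an observed ranking with no known explanation, and the sizes are approximate.

To capture both curves, photograph every few minutes at first and continue for three hours. Include the same reporter without a receptor, and give it NAA too. Plot background-subtracted fluorescence relative to each strain's starting value. Because that scaling hides the baseline difference, also report the leak before auxin as 1 − F(receptor)/F(no receptor).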